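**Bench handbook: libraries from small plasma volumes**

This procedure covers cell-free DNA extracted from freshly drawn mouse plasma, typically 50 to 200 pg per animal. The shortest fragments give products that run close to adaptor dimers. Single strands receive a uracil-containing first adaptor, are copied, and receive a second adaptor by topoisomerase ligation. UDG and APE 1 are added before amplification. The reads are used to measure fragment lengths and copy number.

1. Consider whether the sample itself carries uracil. In ancient DNA, UDG attacks deaminated cytosines and can remove the 3′ C-to-T signal even after copying, which calls for a dSpacer adaptor without enzymes. DNA from fresh plasma has negligible uracil, so proceed with the normal digestion.
2. Ligate the HPLC-purified, 5′-phosphorylated uracil adaptor. Purity matters, probably because unphosphorylated contaminants end up in dimers.
3. Copy with Taq, attach the second adaptor and purify. Do not attempt to remove dimers by size, because short inserts would go with them.
4. Add 1 µL of UDG and 1 µL of APE 1 to the 50 µL PCR mix, and incubate for 15 minutes at 37°C. This step matters most, since digestion controls dimers better than dSpacer at very low input.
5. Heat to 72°C for five minutes before the first denaturation, then amplify. The hold fills the nick and completes the copied strand.
6. Inspect the libraries beside a blank to catch residual dimers, then submit them for sequencing.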